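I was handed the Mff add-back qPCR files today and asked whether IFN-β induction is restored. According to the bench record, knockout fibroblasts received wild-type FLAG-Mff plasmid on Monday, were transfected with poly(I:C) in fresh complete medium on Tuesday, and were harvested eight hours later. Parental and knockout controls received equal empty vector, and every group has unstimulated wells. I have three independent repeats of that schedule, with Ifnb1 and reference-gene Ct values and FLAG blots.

My first question is how long these cells carried the construct. I would be wary of a stable, drug-selected wild-type line, because Mff there can become heavily phosphorylated at its AMPK site and fail to restore interferon even with protein and fission present. In that case I would want a phospho-Mff blot and a transient or S146A rescue.

These cells got the plasmid on Monday and were stimulated on Tuesday. Expression was already transient, so that concern does not apply, and I can do the ordinary analysis.

I will confirm expression on the FLAG blots and subtract the reference Ct from the Ifnb1 Ct for each sample. Within each repeat, I will subtract the stimulated empty-vector knockout's ΔCt to get ΔΔCt, then calculate relative expression as 2^(−ΔΔCt). The unstimulated wells will show whether plasmid alone raised interferon. I will run statistics on ΔCt values, treating each repeat as one replicate. If the add-back consistently rises above the knockout toward the parental level, I will report rescue.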